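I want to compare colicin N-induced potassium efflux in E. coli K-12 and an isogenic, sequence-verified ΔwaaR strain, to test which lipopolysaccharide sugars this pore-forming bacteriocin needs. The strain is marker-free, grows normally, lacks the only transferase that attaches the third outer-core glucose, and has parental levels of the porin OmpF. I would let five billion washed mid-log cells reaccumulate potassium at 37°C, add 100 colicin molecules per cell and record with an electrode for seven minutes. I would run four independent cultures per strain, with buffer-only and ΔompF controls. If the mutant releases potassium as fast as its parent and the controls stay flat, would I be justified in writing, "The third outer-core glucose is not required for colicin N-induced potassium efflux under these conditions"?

Your conclusion depends first on the sugar really being absent. A sequence-verified deletion of the only transferase that attaches it settles that, and the marker-free construction makes effects on neighbouring genes unlikely. Anything attached beyond that glucose will also be lost, which would complicate a loss of activity but not an unchanged response.

Next, could the mutant release potassium for a different reason? A truncated core can make the envelope leaky, but a flat buffer-only trace would exclude spontaneous loss. A flat ΔompF trace would show that your preparation acts through the expected porin, rather than through a nonspecific membrane-damaging contaminant. Parental OmpF levels also rule out extra porin compensating for poorer binding.

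The electrode method needs energised cells holding enough potassium to give a signal. Your mutant grows normally, you will see it reaccumulate potassium, and five billion cells should release on the order of a micromole, which is readily measured in a small chamber. Seven minutes suits a pore-former that acts this quickly.

The dose deserves the most thought. A single channel can drain a cell, so 100 molecules per cell could be near saturation and hide a modest fall in binding affinity. That would matter if you claimed that the glucose contributes nothing to binding. However, you claim only that efflux does not require it under these conditions, and full-speed efflux in its absence would show exactly that. A dose series would answer a different question.

So yes, if the four cultures per strain give matching rates and the controls stay flat, your sentence is justified as written. Go ahead as planned.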